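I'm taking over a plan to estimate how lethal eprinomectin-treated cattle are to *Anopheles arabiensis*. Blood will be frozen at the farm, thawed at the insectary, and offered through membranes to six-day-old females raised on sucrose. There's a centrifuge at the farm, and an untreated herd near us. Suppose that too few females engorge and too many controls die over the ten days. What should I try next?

The fixes that come to mind, a more acceptable meal and a richer diet, would both be scored by whether the assay ran more smoothly. Yet a repair can change the quantity being measured. Good uptake and healthy controls would not tell me whether I had altered the response to treatment.

I'd be reaching for plasma and continuous vitamins, and the related drug ivermectin gives me reason to distrust both. At equal concentrations, plasma kills fewer *An. dirus* than whole blood does, but more *An. minimus*. With that reversal unexplained, I can't even guess the direction for another drug and species. Long supplementation also makes *An. dirus* harder to kill, whereas two days' worth appears to improve baseline survival with much less effect on the LC50. For my system these are suspicions, but I could oversell the treatment or wrongly dismiss it.

So I'd separate and freeze plasma at collection, then add fresh, compatible red cells from the untreated herd to a hematocrit of 0.35, making the meal concentration 0.65 times that of the plasma. I'd test this against fresh blood at matched, partly lethal eprinomectin concentrations before trusting it. I'd also split a cohort, giving half only sucrose, and half 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, followed by 10% sucrose. The supplement would stay only if control mortality were low and the LC50 materially unchanged.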